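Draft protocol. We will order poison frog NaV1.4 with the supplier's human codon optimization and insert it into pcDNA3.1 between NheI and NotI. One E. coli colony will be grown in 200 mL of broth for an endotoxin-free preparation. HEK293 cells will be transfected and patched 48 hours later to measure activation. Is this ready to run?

Comments. The sequence is designed for one host but must first be copied by another. If it burdens the copying host, cells that lose part of it can take over, and a design aimed at expression needn't remove that burden.

This is probably why poison frog NaV1.4 rearranges in E. coli even after human optimization. Your large culture could supply plenty of DNA but little intact gene. What stabilizes this gene is making its DNA as unlike the original as possible while keeping the protein, so revise the order:

1. Establish the native sequence directly from PCR products of cDNA.
2. Choose the most different synonymous codon at each position.
3. Remove new repeats, promoter-like motifs, extreme GC content and runs of rare codons, and confirm the translation.
4. Order with automatic optimization off.
5. Confirm intact regrowth, and digest and fully sequence each preparation before transfection.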